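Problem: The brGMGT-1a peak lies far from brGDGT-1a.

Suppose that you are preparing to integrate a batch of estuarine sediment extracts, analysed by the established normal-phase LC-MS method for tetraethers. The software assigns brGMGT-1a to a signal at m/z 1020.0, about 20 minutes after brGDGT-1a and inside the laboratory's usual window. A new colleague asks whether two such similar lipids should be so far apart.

Explanation: This spacing is expected. Search windows go wrong when the normal-phase gap, or the early elution of bridged isoprenoids, is borrowed to locate brGMGT-1a in reversed phase. On one method of that kind, it appears as a double peak less than a minute after brGDGT-1a. Your separation is normal phase, where branched GMGTs do emerge about 20 minutes after their unbridged equivalents, so the software is looking in the right place.

Action: Keep the existing window, accept the assignment and integrate the batch as usual.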